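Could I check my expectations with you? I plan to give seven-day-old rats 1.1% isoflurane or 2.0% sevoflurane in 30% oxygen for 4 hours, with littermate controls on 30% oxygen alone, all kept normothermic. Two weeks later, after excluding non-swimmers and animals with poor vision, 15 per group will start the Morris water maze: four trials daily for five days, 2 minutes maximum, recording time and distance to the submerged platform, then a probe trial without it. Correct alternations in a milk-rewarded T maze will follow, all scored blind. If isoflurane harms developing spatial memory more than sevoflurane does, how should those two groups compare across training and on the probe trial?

Escape latency responds to two things: how far a rat swims before finding the platform, and how fast it moves. A slow swimmer could therefore look forgetful with its memory intact. To mislead here, however, isoflurane would have to leave a substantially greater motor deficit than sevoflurane two weeks after a single exposure. Both drugs will be long gone, and non-swimmers and poorly sighted animals are excluded, so that is unlikely. The recorded distance also provides a check, since slow swimming alone lengthens time without lengthening the path.

Anxiety could lengthen both measures by keeping a rat near the wall. Again, this would need a persistent difference between two similar anaesthetics in identically handled animals. Some early wall-hugging is expected in all these young rats, but it usually fades with training and is visible in the tracks. Correct choices in the milk-rewarded T maze depend little on speed or water stress, so a matching deficit there would support a cognitive reading, although that task tests working memory and need not agree exactly.

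If there were no difference in spatial memory, path lengths should shorten together and both groups should show a similar preference for the target quadrant, even if one swam more slowly. A pure speed difference could reduce platform crossings, but should barely alter the proportion of the search spent in the right place.

If isoflurane is the more harmful, the groups should start at about the same level on the first trials, and both should improve. The isoflurane group should improve more slowly, with longer latencies and longer paths over the middle and later days at similar swimming speeds. On the probe trial, it should spend less time in the target quadrant, closer to the 25% chance level, and cross the former platform position less often. The sevoflurane group should lie nearer the controls.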